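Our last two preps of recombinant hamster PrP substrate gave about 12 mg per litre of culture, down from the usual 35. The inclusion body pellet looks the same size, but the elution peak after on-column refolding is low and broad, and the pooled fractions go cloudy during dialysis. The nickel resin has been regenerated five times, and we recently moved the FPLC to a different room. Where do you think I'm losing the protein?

You're most likely losing it to aggregation during on-column refolding. A low, broad peak followed by cloudy dialysis points to misfolded protein, and I'd suspect the move first. A warmer or less stable room can change refolding, and a disturbed pump or mixer can make the guanidine gradient fall too abruptly. Log the temperature, run a blank gradient while watching conductivity, and restore the old conditions.

Tired resin comes next. Poor nickel loading lets protein escape in the flow-through, while fouling encourages aggregation and leached nickel can precipitate PrP. Third is a buffer error, so remake them and check the pH, typically 8.0 for refolding and about 5.8 for elution and dialysis.

To tell these apart, strip the column after elution with 6 M guanidine plus 500 mM imidazole. Run that on a gel beside the load, flow-through and dialysis precipitate, removing the guanidine first by ethanol precipitation. PrP in the strip means aggregation, and PrP in the flow-through means poor binding. A weak load means expression or solubilization has dropped, which pellet size can hide.

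For the next prep, I'd use fresh resin, load it lightly, dilute the fractions promptly with about a third of a volume of cold dialysis buffer, and pool only the centre of the peak. Filter the cloudy batches and check for spontaneous positives before trusting them.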